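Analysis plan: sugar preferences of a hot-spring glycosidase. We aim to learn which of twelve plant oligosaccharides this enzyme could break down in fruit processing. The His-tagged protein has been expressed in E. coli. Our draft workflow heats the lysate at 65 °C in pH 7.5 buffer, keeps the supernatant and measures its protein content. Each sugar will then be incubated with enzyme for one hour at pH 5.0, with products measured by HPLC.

A hasty analysis would label every sugar without product as rejected, although the enzyme may have left solution. Protein that survives heating at neutral pH can still largely precipitate in acid, and a concentration measured beforehand will not show it. The evidence comes from a different enzyme and is thin, so a pilot will decide our preparation.

1. We will heat half of a small lysate. We will bind the unheated half to cobalt resin, wash with neutral buffer and elute at pH 7.4.
2. We will hold both preparations at pH 5.0 for one hour, at the assay concentration and temperature, and verify the pH.
3. We will centrifuge them, compare pellets and supernatants by SDS-PAGE, and test a known substrate.
4. If the heated enzyme stays dissolved and active, we will keep the draft workflow. Otherwise we will use resin-purified enzyme, provided it passes, and acidify it only when assembling reactions.

We will score a sugar as negative only with a batch that has passed both checks.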